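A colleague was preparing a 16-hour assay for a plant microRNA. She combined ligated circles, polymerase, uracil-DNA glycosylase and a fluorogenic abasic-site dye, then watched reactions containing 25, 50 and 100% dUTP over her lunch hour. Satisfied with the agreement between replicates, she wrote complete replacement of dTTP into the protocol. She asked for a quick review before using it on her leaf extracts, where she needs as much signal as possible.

The protocol should not be approved on this basis, because the test ended before the ranking is likely to reverse. When amplification, excision and labeling run together, abundant dUTP gives the strongest fluorescence for something like 100 minutes. With prolonged incubation, the advantage passes to fractions below about 2%. Agreement between replicates shows that the early readings are precise, but it says nothing about hour 16. Her series also stops at 25%, so even running it longer would miss the promising range.

She should repeat the work with 0, 0.5, 1, 2, 10 and 100% dUTP, lowering dTTP to keep their sum fixed. She should collect fluorescence for all 16 hours, deduct the 0% trace and judge by the final values. If 0.5% comes first, the series needs extending downward. The best fraction and those on either side should then be replicated.

Quenching between closely spaced dyes is a plausible but unproven cause, and it is uncertain how well the numbers transfer between templates. About 1% is therefore a provisional entry until her own overnight curves are in.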